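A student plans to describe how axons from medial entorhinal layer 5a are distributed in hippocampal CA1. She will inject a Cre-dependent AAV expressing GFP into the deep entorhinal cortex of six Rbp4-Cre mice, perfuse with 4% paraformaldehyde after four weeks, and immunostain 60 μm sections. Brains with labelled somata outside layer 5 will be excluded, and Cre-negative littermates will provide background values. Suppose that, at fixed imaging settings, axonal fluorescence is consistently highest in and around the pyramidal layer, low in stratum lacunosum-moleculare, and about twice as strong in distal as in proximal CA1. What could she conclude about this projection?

The first question is whether the fluorescence really belongs to layer 5a axons. The main competing entorhinal input to CA1 comes from layer 3, but brains with labelled somata there are excluded. Layer 3 axons also end in stratum lacunosum-moleculare, so contamination would brighten precisely the layer that she finds dim. Within medial entorhinal layer 5, Rbp4-Cre preferentially labels 5a, and the Cre-negative littermates account for autofluorescence, nonspecific staining and leaky expression.

Differences in injection size will change overall brightness between mice, but the laminar and proximodistal comparisons are made within each brain at fixed settings. A pattern that repeats across animals is therefore a sound description of relative axon density, which is what she set out to measure.

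She can conclude that medial entorhinal layer 5a projects to CA1 with a distribution distinct from the classical layer 3 input. Its axons concentrate in and around the pyramidal layer, are sparse in stratum lacunosum-moleculare, and favour distal CA1, towards the subiculum, by about twofold in fluorescence.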